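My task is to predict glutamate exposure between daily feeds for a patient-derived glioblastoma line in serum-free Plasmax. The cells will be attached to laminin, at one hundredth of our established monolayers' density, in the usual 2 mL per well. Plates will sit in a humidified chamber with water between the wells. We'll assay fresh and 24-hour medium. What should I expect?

Evaporation would be most people's first thought, but the humidification should make it negligible. Then there's the unsampled day, which could conceal something brief, much as a short interferon burst from monkey blood cells is missed when secretion is blocked too late for staining. Established glioblastoma monolayers can drain their roughly 100 µM glutamate in about three hours, though accounts vary and I'd check at that density.

But early exhaustion needs enough cells for the volume, and depletion time scales roughly with medium per cell. With a hundredfold more, three hours becomes about 300. Even if the cells doubled overnight, most of the glutamate would remain.

I'll predict a small decline, from about 100 µM to somewhere around 90, and estimate the day's exposure from the average of the fresh and 24-hour readings, as usual.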